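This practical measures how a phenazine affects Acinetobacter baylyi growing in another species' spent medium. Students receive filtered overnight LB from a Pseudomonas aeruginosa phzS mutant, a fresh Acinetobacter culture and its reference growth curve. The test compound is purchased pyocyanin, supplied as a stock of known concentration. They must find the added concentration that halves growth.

1. Use the supplied filtrate. It would be questionable as a source of 5-methylphenazine-1-carboxylic acid, for which laboratories disagree and you should check by LC-MS. Here it provides only the background, because the dose comes from a bottle.

2. Add twofold dilutions of pyocyanin, holding filtrate and solvent constant so that only the dose varies.

3. Inoculate equally and shake, because oxygen affects growth and pyocyanin activity.

4. Subtract matching cell-free blanks, because the pigment absorbs light.

5. Normalize to wells without pyocyanin to allow for background inhibition, then fit the concentration giving half their growth.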